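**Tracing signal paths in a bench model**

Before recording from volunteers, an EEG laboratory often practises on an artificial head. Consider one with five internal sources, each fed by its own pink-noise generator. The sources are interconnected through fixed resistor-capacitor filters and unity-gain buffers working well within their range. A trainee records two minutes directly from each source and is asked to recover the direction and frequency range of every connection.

The choice of measure depends on how the channels interact. In living tissue, some interactions may be nonlinear, and autoregressive measures can then yield widespread false connections that phase shuffling fails to reject. Such recordings warrant comparison with a nonlinear measure. Resistors, capacitors and unsaturated buffers, however, act linearly. With random inputs, this device is well suited to ordinary partial directed coherence (PDC).

Begin by fitting a multivariate autoregression at the order that minimises the Bayesian information criterion. Convert its coefficient matrices to A(f) = I − Σ_m A_m exp(−2πifm/fs), with fs the sampling rate. For source j and receiver i, plot PDC = |A_ij(f)|²/Σ_k|A_kj(f)|² against frequency. Obtain significance thresholds from no fewer than 100 phase-randomised surrogates, and list each connection with the band in which it is significant.

Reported performance differs among laboratories, and low-frequency links can be missed. As an exercise, simulate a known filter network about 100 times at the same record length and spectra, and count how often each edge is recovered.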